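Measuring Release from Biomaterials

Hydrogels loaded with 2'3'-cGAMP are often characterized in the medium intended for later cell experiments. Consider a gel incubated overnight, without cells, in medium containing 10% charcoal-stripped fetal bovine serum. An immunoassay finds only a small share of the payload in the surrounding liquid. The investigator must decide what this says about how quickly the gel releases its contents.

Estimate the released fraction as concentration times liquid volume, divided by the amount loaded. Do not automatically correct upward for serum degradation. Although charcoal stripping targets small molecules, serum treated this way can also lack the cGAMP-hydrolyzing activity of ordinary serum. Most released cGAMP should therefore survive the night, and a borrowed decay correction would make a slow gel look fast.

This behavior is not established for every product. Incubate a known amount of free cGAMP in the same medium alongside the gel, and accept the uncorrected estimate if recovery is nearly complete.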